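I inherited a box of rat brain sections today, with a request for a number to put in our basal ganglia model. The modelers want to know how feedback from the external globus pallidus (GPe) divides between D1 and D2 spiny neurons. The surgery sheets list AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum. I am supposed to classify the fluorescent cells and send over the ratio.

My ratio depends on how Flpo reached these cells. D2 neurons project heavily to GPe, so retrograde uptake could masquerade as preferential feedback. I shouldn't discard the box, though, because this recipe seems to label predominantly recipients despite that projection. Labs disagree, so I need to check, as should whoever reuses these notes.

Where do the routes predict different things? Pallidal terminals crowd into matrix, while cells projecting to GPe populate striosomes just as densely as matrix. I'll stain for mu-opioid receptor and get matrix/(matrix + striosome) for each rat, using equal, adjacent areas within reporter coverage. I also need that fraction from rats with FluoroGold in GPe and from separately traced, VGAT-positive pallidal boutons. A constitutive reporter in the same capsid will show whether striosomes can be labeled.

If my cells resemble FluoroGold's, I'll withhold the ratio. If they lean strongly toward the boutons, I'll classify them as putative recipients and attach a rough contamination ceiling, (1 − viral fraction)/(1 − tracer fraction). That assumes comparable retrograde sampling and equal reporter efficiency across compartments. Actual synaptic weights will need optogenetic recordings.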